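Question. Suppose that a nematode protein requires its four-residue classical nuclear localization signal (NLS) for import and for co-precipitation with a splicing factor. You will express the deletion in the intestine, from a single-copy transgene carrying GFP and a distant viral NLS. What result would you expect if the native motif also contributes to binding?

Model answer. The intervention supplies a possible alternative to the thing it removes, and alternatives can mask a defect. Thus blocking mitochondrial division in yeast produces networks that trap protein aggregates, obscuring division's own role in withholding them from buds.

Here the viral NLS might provide the lost basic contact, so co-precipitation could return despite a real binding role. This is a suspicion in worms, and the mechanism is untested.

Recovery would therefore not demonstrate that the motif only mediates import, regardless of spacing. To test binding, use no added signal and change only the native third residue, which matters least to importin. Compare alanine and milder substitutions with wild type and the deletion, by imaging and precipitation. If that position supports association, expect a nuclear protein that recovers less splicing factor.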